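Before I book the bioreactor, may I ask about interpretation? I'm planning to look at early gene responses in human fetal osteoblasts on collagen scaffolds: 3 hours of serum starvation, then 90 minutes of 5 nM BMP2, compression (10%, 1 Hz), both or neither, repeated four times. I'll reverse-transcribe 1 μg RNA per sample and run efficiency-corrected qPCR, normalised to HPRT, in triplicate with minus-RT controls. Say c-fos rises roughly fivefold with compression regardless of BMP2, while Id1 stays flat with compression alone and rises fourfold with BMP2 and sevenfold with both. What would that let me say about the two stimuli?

What I'd be measuring is each transcript's abundance relative to HPRT, so I first wonder whether a moving reference could draw this pattern. If compression didn't induce c-fos at all, HPRT would have to fall fivefold in 90 minutes. That is implausible for a fairly stable message, and it would also lift Id1 with compression alone, which stays flat. To turn fourfold into sevenfold, HPRT would need to drop about 43% only in the combined group, but then c-fos would read nearly ninefold there instead of fivefold. The two targets check each other, and with equal RNA input I can confirm this from raw HPRT Cq values. The minus-RT controls cover genomic DNA.

Next I ask what I'd see if the stimuli didn't interact. Compression does nothing to Id1 alone, so both additive and multiplicative expectations put the combination at about fourfold. Sevenfold is roughly 0.8 cycles beyond that, modest but measurable. Compression could produce it by altering signalling or by pumping BMP2 into the scaffold faster. That limits a claim about mechanism, though the extra Id1 would be real either way.

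Provided the difference holds across the four runs, I'd say that compression induces c-fos with no detectable influence of BMP2, that BMP2 induces Id1, and that compression enhances this Id1 response about 1.75-fold without inducing it alone. The stimuli therefore have distinct early targets and cooperate on Id1 in these constructs at 90 minutes. I'd book the bioreactor, leaving how they cooperate for a follow-up.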